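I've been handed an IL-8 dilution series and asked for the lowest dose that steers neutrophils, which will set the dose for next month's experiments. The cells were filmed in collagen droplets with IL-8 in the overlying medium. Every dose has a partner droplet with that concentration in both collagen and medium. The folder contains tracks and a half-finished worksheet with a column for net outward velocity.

My threshold depends on the weakest responses, which subtracting the partners could erase. Equal added IL-8 may still leave an outward gradient if collagen adsorbs some, pushing my chosen dose too high. That explanation is untested and the drift thinly documented, so I'll inspect each partner's outward velocity separately.

I'll request repeats that include IL-8-free and gel-only droplets. Then I'll find the lowest dose where medium-only minus IL-8-free outward velocity is convincingly positive across donors, checking that unstimulated cells show no preference and gel-only cells head inward. The partners will tell me about speed.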